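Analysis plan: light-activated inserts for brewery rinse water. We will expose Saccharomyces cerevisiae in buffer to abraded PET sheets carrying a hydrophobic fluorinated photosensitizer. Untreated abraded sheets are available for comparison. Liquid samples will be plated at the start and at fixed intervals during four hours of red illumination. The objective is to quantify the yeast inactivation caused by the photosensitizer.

Use treated sheets kept in darkness as the baseline for treated sheets under light. Untreated rough polymer can withdraw many cells from suspension, and a fluorinated coating can remove nearly all of that loss despite being hydrophobic. Direct subtraction of the untreated result would then underestimate inactivation. Evidence for this comes from liquid counts of one bacterial strain on one coating, so we will measure whether it holds for yeast.

1. Prepare four groups of at least three vessels: treated lit, treated dark, untreated lit and untreated dark. Keep abrasion, sheet area, aeration, temperature and sampling times alike. Mix identically, since yeast settles.
2. For every vessel and time, compute L = log10(initial count / count at that time).
3. Calculate A = mean L(treated lit) − mean L(treated dark).
4. Calculate B = mean L(untreated lit) − mean L(untreated dark). A value near zero points to the sheet as the cause of any untreated loss. A positive value indicates light or heat damage.
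5. Report A − B with its uncertainty as the primary outcome, stating the assumption that losses act independently.
6. If treated dark loss and B are both negligible, attribute essentially the entire treated lit reduction to photosensitization. List the untreated loss separately, however large it is.
7. If treated dark loss is substantial, or light-induced attachment must be ruled out, recover yeast from the sheets, plate it and compare total survivors.
8. Test for leaching by soaking treated sheets in buffer, removing them and illuminating that buffer with uric acid as a singlet oxygen probe.
9. Assess whether the rate is plausible. Singlet oxygen reaches less than about 200 nm into water, so cells must come close, although they need not stay attached. Compare sheet spacing with the diffusion length √(2Dt), using a diffusivity D appropriate to yeast and exposure time t, and allow for mixing.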